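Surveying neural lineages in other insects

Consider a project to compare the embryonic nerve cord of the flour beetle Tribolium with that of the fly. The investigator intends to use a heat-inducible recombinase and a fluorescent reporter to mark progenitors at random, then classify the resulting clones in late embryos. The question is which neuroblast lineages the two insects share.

A lineage can be present yet rarely labelled. In Drosophila nerve cord Flybow experiments, early heat undersamples six late-delaminating lineages, and a separate stage 11 cohort supplies them. Neither timing usually captures early neuroblasts' first-born cells. Whether beetles share these biases must be checked. Count target lineages per embryo among siblings shocked early, shocked around late neuroblast delamination, or left unshocked. Correct any substantial unshocked labelling first. The counts reveal a timing problem without explaining it. Use early heat alone if it covers the targets, and retain both cohorts if some come mainly from later heat.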